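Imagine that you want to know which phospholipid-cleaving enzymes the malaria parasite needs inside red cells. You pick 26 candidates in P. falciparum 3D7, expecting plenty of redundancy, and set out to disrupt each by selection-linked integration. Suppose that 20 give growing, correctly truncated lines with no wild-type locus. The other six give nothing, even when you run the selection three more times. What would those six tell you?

The customary answer is that six genes are essential, and its flaw is the assumption that a dispensable gene will always yield a mutant eventually. Among putative phospholipases in this strain, something like a sixth of dispensable genes resist this technique.

Now work backwards. If your 20 successes represent five sixths of the dispensable genes, there are about 24 altogether. So roughly four of your six failures would be dispensable too. A modest failure rate, acting on a large pool, can outnumber the essential genes.

Why doesn't repetition save you? A construct or locus problem might recur in every dish, or a fitness cost might emerge during selection. Neither explanation is established, but the failures do repeat.

What you have is six undetermined genes and a useful shortlist. Look for verified knockouts, and where none exists, excise the functional region with DiCre. Confirm the excision, and protein loss where measurable, then compare four cycles of growth with uninduced parasites. Award the word "essential" only when parasites that have demonstrably lost the gene stop proliferating.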